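Does being the right size make something the right molecule? In today's reading, antiviral small RNAs are counted by collecting viral sequences 21–23 nucleotides long. With the virus LCMV, other fragments, probably from messenger RNA ends, stray into that window and swell the count. An extra G at one end gives them away. So a size window admits whatever fits, and sorting its contents takes another property.

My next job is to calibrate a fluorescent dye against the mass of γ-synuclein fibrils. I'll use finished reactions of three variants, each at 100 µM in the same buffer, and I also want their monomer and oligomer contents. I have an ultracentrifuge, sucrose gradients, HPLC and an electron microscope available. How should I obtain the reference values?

Whichever separation I choose, I'll be tempted to name a fraction after its expected contents, and anything else arriving there will be credited to them. On a sucrose gradient, the bottom layer would be my size window and dense oligomers the stray fragments. I'd overstate fibril mass and miscalibrate the dye. Microscopy could reveal the mixture but couldn't apportion its mass.

The RNAs can be sorted afterwards by sequence, whereas my species are all one protein, so I must part them beforehand. The useful fact, known mainly from one variant, is that dense oligomers can sink to 50% sucrose with fibrils yet stay in the supernatant during a short spin in plain buffer.

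I'll resuspend each reaction without sonicating, reserve some, and spin the rest at 100,000g for 30 minutes. The fibril share is one minus the ratio of supernatant to total concentration. The supernatant goes immediately onto 10–50% sucrose, at 113,000g for four hours beside fresh monomer, to divide the remainder into monomer and oligomers.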